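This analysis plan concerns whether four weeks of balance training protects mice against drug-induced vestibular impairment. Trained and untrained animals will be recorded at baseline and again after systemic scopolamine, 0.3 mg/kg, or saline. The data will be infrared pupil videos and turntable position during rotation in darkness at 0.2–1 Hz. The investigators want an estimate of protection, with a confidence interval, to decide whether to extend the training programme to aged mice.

The protection estimate requires usable eye traces under scopolamine, which must be secured before acquisition. Pilocarpine alone is unlikely to provide them, because scopolamine blocks its receptors on the iris sphincter. Oversized pupils would cause errors and exclusions in precisely the groups that matter. Stronger pilocarpine or carbachol would still depend on those receptors.

1. We will combine pilocarpine with brimonidine 0.2%/timolol 0.5%, using brimonidine to reduce adrenergic drive to the dilator. All four groups will receive both in every session, including baseline, so the drops are not confounded with the injection.

2. We will pilot the regimen in darkness under scopolamine, measuring pupil diameter with and without the addition, because its advantage rests on reported experience. Our unvalidated starting point is 1–2 μL of brimonidine/timolol at injection and a similar volume of 1–2% pilocarpine five minutes later, each followed by wicking. We will adopt the smallest dose that sustains tracking.

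3. Saline pilots will compare gain under the combination and under pilocarpine alone. Alertness and temperature will be monitored throughout, since brimonidine sedation could depress gain and timolol can slow the heart.

4. Recording will begin about 15 minutes after the second drop and end within 90 minutes of injection. Times will match across groups, because retesting alone can lower gain by around a tenth.

5. We will log pupil diameter and correct each calibration for it, as equal drops need not produce equal pupils.

6. Gain will be eye amplitude divided by table amplitude. Exclusions will depend on tracking quality and never on low gain alone, since scopolamine can roughly halve the reflex.

7. At each frequency, impairment will be the mean fall from baseline under scopolamine minus the mean fall under saline. Protection will be untrained impairment minus trained impairment, with a 95% interval obtained by resampling mice within groups.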